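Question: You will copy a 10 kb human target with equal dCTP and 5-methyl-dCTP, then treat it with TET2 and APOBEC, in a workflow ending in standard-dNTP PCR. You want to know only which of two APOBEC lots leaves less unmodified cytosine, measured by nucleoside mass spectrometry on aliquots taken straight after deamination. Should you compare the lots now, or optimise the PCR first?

Model answer: The workflow asks ordinary copying conditions to handle a long, extensively altered template. That can limit recovery, and so compromise any measurement made on the copies. Converted 10 kb DNA can indeed amplify poorly with standard dNTPs, and including 5-methyl-dCTP in that PCR can rescue it, for unknown reasons.

However, the measured material must pass through the PCR for this to matter. These aliquots are removed beforehand, so even complete amplification failure could not change the ranking. Compare the lots now on equal portions of one TET2-treated preparation, and choose the one leaving less cytosine. This comparison needs no change to the PCR nucleotides.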